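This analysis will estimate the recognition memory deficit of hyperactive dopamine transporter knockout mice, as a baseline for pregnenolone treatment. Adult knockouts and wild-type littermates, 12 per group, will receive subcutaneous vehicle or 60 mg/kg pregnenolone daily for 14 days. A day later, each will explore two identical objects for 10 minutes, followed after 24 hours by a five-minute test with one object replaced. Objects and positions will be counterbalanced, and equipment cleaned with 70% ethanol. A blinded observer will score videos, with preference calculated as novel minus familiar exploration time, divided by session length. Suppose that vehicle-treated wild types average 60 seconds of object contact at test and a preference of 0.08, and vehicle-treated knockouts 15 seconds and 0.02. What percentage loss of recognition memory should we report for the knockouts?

I want to check what this preference score measures before turning it into a percentage. Going from 0.08 to 0.02 looks like a 75% loss, but the denominator is the session length, which is 300 seconds for every mouse. The score therefore reflects both how strongly a mouse favours the novel object and how long it spends with objects at all. That matters here because the hyperactive knockouts make only a quarter as much object contact.

Converting back to seconds, I get a wild-type difference of 0.08 × 300, or 24 seconds. With 60 seconds of contact, that means 42 seconds on the novel object and 18 on the familiar one. The knockout difference is 6 seconds out of 15, which means 10.5 and 4.5 seconds. Both groups give 70% of their exploration to the novel object, and both have a discrimination index, the difference divided by total exploration, of 0.40. The fourfold drop in contact accounts for the entire fourfold drop in the score.

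I also wonder whether 15 seconds is enough to measure a choice. It will make individual ratios noisier, so a modest deficit could go undetected, but it gives me no reason to read a deficit into these means. I would check exploration during familiarisation too, since less sampling could weaken learning.

I would not report any percentage loss of recognition memory. These figures show 75% less object exploration with the same relative novelty preference. I would calculate the discrimination index for each mouse, since the mean of individual ratios can differ from the ratio of group means, apply a preset minimum exploration criterion, and report contact time separately. The pregnenolone comparison needs the same index, because a drug that merely increased object contact would otherwise appear to restore memory.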